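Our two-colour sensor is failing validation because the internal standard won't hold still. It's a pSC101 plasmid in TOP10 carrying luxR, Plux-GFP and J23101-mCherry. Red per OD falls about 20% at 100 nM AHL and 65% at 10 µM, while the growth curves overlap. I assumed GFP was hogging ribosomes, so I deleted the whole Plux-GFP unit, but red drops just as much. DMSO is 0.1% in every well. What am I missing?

My best bet is J23101 itself: although nominally constitutive, it can be repressed by LuxR plus AHL with no change in growth. Your deletion rules out GFP burden but leaves LuxR, and matched solvent and growth argue against toxicity. Delete luxR, or test J23101-mCherry alone, at 0, 100 nM and 10 µM AHL. If red holds steady, there are two main explanations:

- Most likely, the repression is specific to J23101. The mechanism is unknown, and the fix is a different promoter, such as PlacIQ. A leftover or cryptic lux promoter could also drive interfering transcription, so sequence the whole plasmid and inspect both sides of mCherry, including junctions. If you find one, use new flanking sequence and strong terminators around the cassette.
- Activated LuxR may be affecting expression more broadly, especially if it is abundant, which normal growth doesn't exclude. The fix is a weaker luxR promoter or RBS.

To separate them, swap J23101 for PlacIQ, keeping luxR, and repeat the doses. Rescue points to specific repression and gives you a working standard. Avoid J23102 and J23104, which can also be repressed, and check whether they or J23101 drive luxR. If red still falls without luxR, try fresh AHL and check your background subtraction with plasmid-free cells.

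Meanwhile, report GFP per OD, normalized at every dose to the same parallel J23101-GFP reference, ideally with the same backbone and luxR cassette but given only DMSO. Your existing runs can be reanalysed per OD, whereas dividing by red inflates the response about 1.25-fold at 100 nM and nearly threefold at 10 µM.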